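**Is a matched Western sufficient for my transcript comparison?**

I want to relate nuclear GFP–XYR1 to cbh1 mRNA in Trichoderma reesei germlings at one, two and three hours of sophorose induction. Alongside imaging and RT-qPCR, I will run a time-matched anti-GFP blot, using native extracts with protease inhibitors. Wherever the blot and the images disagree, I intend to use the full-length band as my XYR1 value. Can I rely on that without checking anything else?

Yes, a time-matched blot is the right partner for your images, and yes, it shows how much fusion is intact in the extract. Letting it overrule the images takes one more check.

In these germlings, native extracts lose full-length GFP–XYR1 between one and three hours while GFP-sized bands intensify, even with protease inhibitors. The nuclei are nevertheless described as very bright. Most likely the cells degrade XYR1 and leave its GFP behind. But the fusion could also be breaking during extraction or in vacuoles, with the nuclear pool largely whole. If the damage happens in your tube, you would be plotting transcripts against an artefact.

1. At each time, image the culture and snap-freeze cells for protein and RNA.
2. At one and three hours, split the protein sample. Extract half as planned and lyse half immediately in TCA or hot SDS. Keep a denatured portion at two hours too, in case you need it for the plot.
3. Run the preparations together at 20 µg of total protein per lane, on a gel that separates the fusion from 27 kDa GFP, and probe with anti-GFP.
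4. Include an untagged strain to reveal nonspecific bands, and 0.35 µg of total protein from a strain making GFP alone from a strong constitutive promoter to mark the free tag.
5. Add a stable fusion, such as GFP-tagged CRE1 from glucose-grown cells. It reports general degradation, but it can survive an extraction that breaks a more fragile protein, so it cannot replace step 2.

Let the denatured lanes decide. If they are mostly full length early and late, plot cbh1 against nuclear fluorescence, and change your lysis method if the native one produces fragments. If they still show prominent fragments, call the images GFP signal and plot cbh1 against their full-length band, labelled as whole-cell XYR1.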